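In RPMI 1640 culture medium with 5% fetal bovine serum, cup-horn sonication aggregates Magsphere's roughly 50 nm aminated polystyrene beads at 1 mg/mL, whereas vortexing alone leaves them mostly single. Sonicating every bead type to make an uptake or toxicity comparison fair therefore creates a difference in aggregation that could be mistaken for a direct effect of surface chemistry.

It is tempting to blame the medium alone, because the beads' zeta potential, a measure of surface charge, falls from strongly positive in water to near zero there. However, the sonication step triggers the immediate aggregation. The mechanism is unknown, including whether serum is also needed and whether the amine groups or something else in this product makes it susceptible.

Only vortex these beads, and prepare them just before dosing. Expect a few pairs and triplets, and a polydispersity index (PDI, the breadth of the size distribution) of around 0.2, which is higher than in water. Vortexing does not prevent later aggregation. Over 24 hours at 37°C, the distribution broadens substantially and aggregates form, mainly below 100 nm.

The same supplier's plain and carboxylated beads of similar size tolerate sonication in this medium, staying mostly single and changing little over 24 hours. A workable recipe for them at 1 mg/mL is 2 minutes in a cup-horn at 30 W, pulsing 20 seconds on and 20 seconds off, at room temperature. Whether this beats vortexing isn't established.

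The effect isn't established for aminated beads of other sizes or suppliers, other positively charged particles, other media, or bath and probe sonicators. Because skipping sonication could leave existing clumps intact, check these cases first. Split one fresh suspension in your exposure medium, vortex one half and sonicate the other. Measure both immediately by dynamic light scattering, alongside bead-free medium treated in the same two ways. Look for one main peak near the bead size and a PDI of about 0.2 or lower. Serum proteins can add small peaks and make single beads appear somewhat larger.

If only the sonicated half broadens or gains larger peaks, omit sonication. If both halves are well dispersed, use vortexing as the gentler method. If sonication improves the dispersion, keep it. If both are poor, examine the stock, medium and concentration.

Confirm by electron microscopy that most beads are single. Repeat the light scattering after the full exposure period, and allow for any drift when interpreting late time points. For each bead type, choose the gentlest treatment that disperses it well, even if that means treating the types differently.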